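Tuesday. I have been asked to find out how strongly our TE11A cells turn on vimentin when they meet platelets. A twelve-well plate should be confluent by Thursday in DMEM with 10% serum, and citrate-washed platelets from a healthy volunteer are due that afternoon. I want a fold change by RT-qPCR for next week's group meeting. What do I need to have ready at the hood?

I need an EGTA stock, and the tetrasodium salt will do. If I simply pipette platelets into the usual medium, vimentin will rise, but I will be underselling these cells. In confluent TE11A in DMEM with serum, 2 mM EGTA makes the mRNA induction stronger, while on its own it leaves baseline EMT gene expression where it was.

I must get the dilution right and resist adding a bit extra. The medium has about 1.8 mM calcium and binding is about one to one, so 2 mM roughly matches it. Above 3 mM the induction all but disappears, for reasons that are unknown.

Thursday's order is fresh medium, then EGTA, then platelets immediately, at about 2 × 10⁷/mL final. Control wells get the same EGTA and platelet-free buffer. The EGTA stays in overnight. Collecting that evening, at five hours, would be too soon for vimentin, so I need 18–20 hours.

I will dose with 2 mM at three on Thursday, then rinse off the platelets and lyse at ten on Friday.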